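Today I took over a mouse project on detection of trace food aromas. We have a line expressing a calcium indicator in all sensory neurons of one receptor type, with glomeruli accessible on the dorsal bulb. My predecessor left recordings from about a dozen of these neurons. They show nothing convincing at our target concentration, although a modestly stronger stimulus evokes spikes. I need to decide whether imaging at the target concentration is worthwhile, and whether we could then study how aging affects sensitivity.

The usual reasoning would have me skip any concentration that fails to evoke detectable spikes, but it confuses a dozen cells with the population. Hundreds of axons or more converge on a mouse glomerulus. Their fluorescence is pooled on every trial, so an increment too small for our averaged recordings could still stand above optical noise.

First, I'll treat the recordings as setting an upper limit. Their confidence interval and the foot of the dose-response curve will give me a plausible rate increase, Δr.

Second, I need σ, the variation in firing rate between trials, expressed as a standard deviation. I can compare it with the Poisson value √(r/T), using baseline rate r and counting window T.

Third comes the calculation that decides this: d′ = Δr√N/σ. N must count only axons I actually image. Supposing a 4 Hz baseline, a one-second window and a 0.5 Hz increase, one cell gives 0.25 and two hundred give about 3.5. I'll get less in practice, especially if breathing makes the axons fluctuate together or the window is cloudy.

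Fourth, with this much convergence and spiking evident just above our target, my prediction is a small but detectable signal. Imaging is worth doing.

Fifth, I'll extract ΔF/F from a single outline around the glomerulus's labeled terminals and average repeated deliveries for each mouse.

Sixth, I'll believe the response only if it exceeds the solvent blank and scales with concentration. I'd also like confirmation from mitral or tufted cells. The direct evidence I know of is thin and comes from flies, so I'll test concentrations on both sides of our target.

For aging, fluorescence alone won't answer the question, whether it changes or not. I'll need spike dose-response curves at each age. Any mismatch should send me to presynaptic inhibition, synapse counts and terminal calcium handling before I claim a hidden change in the nose.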